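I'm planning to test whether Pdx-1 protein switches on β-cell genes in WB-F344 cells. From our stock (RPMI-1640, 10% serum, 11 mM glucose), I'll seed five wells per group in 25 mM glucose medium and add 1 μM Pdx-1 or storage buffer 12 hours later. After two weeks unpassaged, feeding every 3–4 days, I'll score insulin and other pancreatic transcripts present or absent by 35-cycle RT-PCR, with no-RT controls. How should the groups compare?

Suppose we finish with clean no-RT lanes and convincing pancreatic bands, yet reach the wrong conclusion about Pdx-1. Working backwards, we know the bands came from RNA, but not when or why that RNA appeared. Failed protein delivery could mislead us, although Pdx-1 has its own transduction domain, making that a lesser worry.

The larger problem comes before treatment. We move liver progenitor-like cells from 11 to 25 mM glucose, then leave them crowded for two weeks. High glucose and prolonged confluence can themselves push such cells towards pancreatic gene expression. We need very little induction to spoil the comparison, because 35 cycles can turn trace expression into a band. Trace and hundredfold greater expression both score as present, and without a stock-condition sample we cannot see that our baseline has moved.

So we should expect pancreatic transcripts in both groups, quite possibly including insulin, rather than a clean on/off contrast. Pdx-1 may raise their levels without changing the score. We should add day-zero cells and subconfluent cells maintained at 11 mM, compare protein with buffer at both glucose levels, and quantify Ins1, Ins2 and endogenous Pdx1 by qPCR within the first few days and at two weeks.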